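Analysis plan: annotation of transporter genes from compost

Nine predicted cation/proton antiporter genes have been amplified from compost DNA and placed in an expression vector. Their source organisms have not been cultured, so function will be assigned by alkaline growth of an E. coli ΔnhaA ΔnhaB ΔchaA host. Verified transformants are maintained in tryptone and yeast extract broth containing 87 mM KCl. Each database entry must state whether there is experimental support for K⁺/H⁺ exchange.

The 87 mM KCl in the maintenance broth must stay out of the test medium. It improves the host's own alkali tolerance, allowing negatives to grow at pH 8.0. Compensating with pH 8.5 can suppress true positives. We will therefore score growth at pH 8.0 without added KCl, relying on the potassium already in the nutrients.

1. Each litre will contain 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM), titrated with Tris base to a final pH of 8.0. No KCl, NaCl, KOH or NaOH will be added. A matching medium will be set to pH 7.0.
2. Every run will include the empty vector, a known K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter. The last will reveal whether stray sodium can support rescue.
3. Strains will be precultured in the pH 7.0 medium to OD600 1.0, then inoculated at 1% into both media.
4. OD600 will be recorded after 24 hours at 37 °C, because rescued cells may have a long lag.
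5. A run will count only if every strain grows at pH 7.0 and, at pH 8.0, the positive control grows while both negatives fail. Candidates growing at pH 8.0 will be provisional positives.
6. The conditions rest on limited evidence, and trace cations differ between batches. If the controls do not separate, we will try small steps from pH 7.5 to 8.5 and adopt the mildest that separates them.
7. Negative candidates will be retested with 87 mM KCl against the empty vector, since a low-affinity transporter might need more potassium.
8. Positives will be annotated as K⁺/H⁺ antiporters only after acridine orange dequenching in everted vesicles with sodium-free KCl confirms exchange. Tolerance of roughly 0.9 M KCl at pH 7.0 will count only as support, because its useful window is narrow.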